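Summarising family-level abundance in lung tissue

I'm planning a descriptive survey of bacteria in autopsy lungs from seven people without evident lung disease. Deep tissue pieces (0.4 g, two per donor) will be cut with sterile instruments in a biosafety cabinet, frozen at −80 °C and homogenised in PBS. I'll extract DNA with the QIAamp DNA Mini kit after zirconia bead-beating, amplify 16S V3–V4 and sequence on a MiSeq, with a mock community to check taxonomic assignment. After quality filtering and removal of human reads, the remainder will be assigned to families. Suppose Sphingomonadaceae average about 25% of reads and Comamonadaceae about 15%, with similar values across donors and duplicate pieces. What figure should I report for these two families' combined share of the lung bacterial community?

Your sequencer counts any amplifiable bacterial DNA, whether it came from lung, PBS, beads, columns or PCR reagents. Healthy lung contains so few bacteria that reagent DNA can supply much or most of the library. Sterile instruments don't prevent this, and a mock community has enough template to swamp the background.

Consider what you would see if these families were absent from the lungs. Sphingomonadaceae and Comamonadaceae are classic water and reagent contaminants, and shared reagents would give similar proportions across donors and duplicates, just as you describe. Real lung communities tend to vary between people and feature oral taxa such as Prevotella, Streptococcus and Veillonella. Contamination could plausibly account for the entire 40%, and it is the likeliest explanation for most of it.

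I wouldn't report any figure as their share of the lung community. You can say that they made up about 40% of bacterial reads and are suspected contaminants. Before starting, add blanks carried through homogenisation, extraction and sequencing with the same reagent lots, plus PCR blanks, and measure total 16S copies by qPCR. Count these families as present in tissue only if their absolute abundance clearly exceeds that in the blanks.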